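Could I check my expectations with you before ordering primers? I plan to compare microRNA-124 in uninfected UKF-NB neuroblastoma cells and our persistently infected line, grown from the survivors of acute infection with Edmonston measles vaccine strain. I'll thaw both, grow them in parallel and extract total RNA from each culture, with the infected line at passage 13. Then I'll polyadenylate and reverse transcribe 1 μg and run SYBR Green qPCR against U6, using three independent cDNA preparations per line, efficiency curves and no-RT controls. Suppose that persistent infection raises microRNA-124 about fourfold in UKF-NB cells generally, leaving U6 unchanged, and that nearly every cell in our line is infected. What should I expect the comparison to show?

Let's follow microRNA-124 from the flask to the final ratio. We start with the survivors of an acute infection, so an unusual clone could have taken over by passage 13. To erase a fourfold rise, though, that clone would need roughly a quarter of the usual infected level and would have to dominate the culture. We are supposing that the rise is general and nearly every cell is infected, so whichever clones prevail should show it. Selection could shift the size somewhat, but nothing here suggests it would cancel it.

At harvest, we leave behind the medium, with its exported microRNA and detached cells, which costs us little in healthy cultures at similar density. Lysis releases the microRNA from Argonaute. We could then lose it through an ordinary RNA column, so we need an extraction that retains small RNAs. Any modest loss should be similar in both lines, and viral RNA in the 1 μg dilutes target and reference alike.

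Next, poly(A) polymerase tails the free 3′ hydroxyl, and the adaptor primer turns the tailed RNA into cDNA. Much of U6 ends in a cyclic phosphate and escapes tailing, so we may count only part of it. That fraction cancels between lines unless infection changes it, and it would have to change severalfold to hide our effect, which we have no reason to expect. In the PCR, precursor might contribute a little, but the mature form normally predominates, and a melt curve and gel will check for a longer product.

We should therefore expect about fourfold more microRNA-124 in the infected line. With efficiencies near 100%, it will cross threshold roughly two cycles earlier while U6 stays level, giving a ΔΔCt near −2. Go ahead and order the primers, matching the forward primer to mature miR-124-3p.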